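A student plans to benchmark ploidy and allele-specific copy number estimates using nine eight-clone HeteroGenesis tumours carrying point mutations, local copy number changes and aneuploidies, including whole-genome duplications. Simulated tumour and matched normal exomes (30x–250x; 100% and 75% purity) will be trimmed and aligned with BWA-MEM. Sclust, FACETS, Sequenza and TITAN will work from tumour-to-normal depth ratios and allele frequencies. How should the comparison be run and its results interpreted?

The matched normal cancels capture bias, but tumour and normal also differ in DNA per cell, and normalising library size erases that difference. A perfectly doubled genome, with two copies of each allele, gives the same depth ratios and allele balance as a diploid one. Mutations preceding the doubling keep their frequencies too. Normal contamination doesn't rescue this when purity is fitted: a doubled tumour at 75% purity looks like a diploid one at about 86%.

Later single-copy changes and mutations could break the tie, but a loss from four copies to three also looks like a diploid loss in half the cells. With eight clones, that explanation is readily available. The resulting error is about twofold, and even 250x cannot separate equivalent fits.

I would therefore expect many doubled tumours to be called near diploid, with absolute allele copy numbers roughly halved, even where all four callers agree. Score against the simulator's clone-weighted truth, separating undoubled, clonally doubled and subclonally doubled tumours. Report ploidy and absolute copy number error separately from ploidy-normalised gains, losses and allelic imbalance, so that one scaling mistake doesn't obscure good segmentation. Inspect alternative solutions and, where possible, rerun with true purity and ploidy supplied to isolate that mistake.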